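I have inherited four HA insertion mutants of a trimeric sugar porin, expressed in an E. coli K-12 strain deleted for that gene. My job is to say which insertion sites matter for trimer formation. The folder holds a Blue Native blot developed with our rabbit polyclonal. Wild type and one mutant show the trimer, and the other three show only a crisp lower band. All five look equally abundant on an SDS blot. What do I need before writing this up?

So far I can write only that this serum did not detect three trimers. An insertion could spoil the serum's dominant epitope while neighboring subunits cover the others, leaving only unassembled protein visible. A scarce trimer could also go unseen. The SDS blot excludes neither possibility. Above all, I need a second probe and a measure of function.

First I will confirm membrane delivery by fractionation and protease accessibility, with a periplasmic protein as the protected control. I will also check that each mutant dissolves in our detergent, since pelleted protein never reaches the gel.

Next I will split each extract between two native blots, one for the serum and one for anti-HA. Both get untagged wild type, the deletion strain, and a working variant tagged elsewhere. I will titrate both antibodies on native blots and take several exposures, because our SDS dilutions may be far too weak.

HA can be hidden too, so even two negatives will not settle it. In planar bilayers I will collect at least 100 insertion events per variant across three or more membranes, looking for the wild-type conductance class. Our fractions are crude, so the deletion strain goes through this as well. Conductance speaks to assembly only if it depends on oligomer size. I will also measure sugar uptake in cells, ideally at native expression.

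If the results disagree, I can run a second SDS dimension before probing or send gel slices for mass spectrometry. These are sensible but unproven here, so I will try them on wild type first.

A specific trimer band with either antibody means that some trimer forms, although its intensity cannot tell me what fraction, and a partial defect remains possible. Function without that band suggests a masked, scarce or detergent-sensitive trimer, or an active smaller form. I will claim impaired assembly or stability only where both probes show just smaller forms and function changes to match. Even that effect could be indirect.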